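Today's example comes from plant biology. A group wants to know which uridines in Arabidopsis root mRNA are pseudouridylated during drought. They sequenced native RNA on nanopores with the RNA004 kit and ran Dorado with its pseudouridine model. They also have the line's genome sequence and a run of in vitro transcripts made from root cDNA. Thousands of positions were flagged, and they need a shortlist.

The customary move is to confirm each call by its U-to-C miscalls, and here that throws away real sites. The signature belonged to RNA002. On RNA004, even a fully modified position may show only a few percent mismatch. So don't penalise low mismatch, and don't count C reads as modified, since they may be variants or mismapped reads.

Instead, remove genomic variants and require 20 valid reads, meaning reference-matching reads classed as modified or canonical. Divide modified reads by valid reads. Then subtract the false-positive rate for the same centred 9-mer in the unmodified transcripts, processed with identical model and thresholds. Keep whatever reaches 20%, and rank by that value.

Mark a site uncertain if it has thin coverage, lies in low-complexity sequence or sits within five bases of another putative modification. Say "high confidence" only with independent support, such as chemical mapping of those roots.

The evidence covers few sequence contexts, and other labs report mixed results. Check it at your key sites with matched modified and unmodified oligonucleotides.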